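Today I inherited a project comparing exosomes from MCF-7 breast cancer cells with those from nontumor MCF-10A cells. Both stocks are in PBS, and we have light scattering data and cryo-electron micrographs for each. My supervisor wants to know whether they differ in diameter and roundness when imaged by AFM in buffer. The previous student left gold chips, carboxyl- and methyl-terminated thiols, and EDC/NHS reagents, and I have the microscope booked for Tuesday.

Using those chips is tempting, since I would expect a polycation to spread membranes more. But the mixed monolayer can be harsher, probably because hydrophobic contact and direct amide anchoring pull vesicles flat. It can capture fewer and roughly halve their volume-equivalent diameter. Softer tumor exosomes may deform more, which would confound my comparison. I will begin with poly-L-lysine and glutaraldehyde on mica, rinsing thoroughly with PBS at pH 7.2 after every incubation.

1. I will cleave the mica and cover it with 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes.
2. I will add 100–200 µL of 0.2% glutaraldehyde in water for 30 minutes.
3. I will apply about 15 µL of exosomes for 30 minutes. Their PBS is suitably free of amines.
4. Keeping them submerged, I will image within a day in tapping mode with a cantilever near 0.1 N/m.
5. For about 100 particles per line, I will record height H and width at half height W.
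6. For rounded particles much taller than the tip radius r, I will calculate D = W cos θ − 2r(1 − sin θ), where θ is the tip half-angle. The estimated suspension diameter is then (D²H)^(1/3).
7. I will plot H/D against that diameter. A negative slope means bigger vesicles flatten more, which a mean could hide because small survivors and fragments look round.
8. I will compare the sizes with our micrographs and scattering data, remembering that scattering overweights large particles.

Sparse fields lacking large vesicles would suggest rupture or selective capture, which no volume formula repairs. Normal heights with excessive widths would suggest aggregation. In either case I will try another surface and keep whichever better matches the independent sizes. That check matters because the evidence is narrow, and fully carboxylated or PEG coatings may behave differently.

Even on this mica I expect H/D around 0.6–0.7, so I will describe the shapes as those of immobilized exosomes.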